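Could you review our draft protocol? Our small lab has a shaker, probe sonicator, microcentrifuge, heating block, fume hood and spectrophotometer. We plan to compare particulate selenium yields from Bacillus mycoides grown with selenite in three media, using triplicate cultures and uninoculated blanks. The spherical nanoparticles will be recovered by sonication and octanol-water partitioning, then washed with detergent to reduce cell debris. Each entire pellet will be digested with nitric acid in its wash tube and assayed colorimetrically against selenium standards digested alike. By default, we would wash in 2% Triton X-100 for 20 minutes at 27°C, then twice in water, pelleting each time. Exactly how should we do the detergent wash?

The wash matters to your comparison if it leaves behind, or removes, different amounts of measurable selenium depending on the medium. Your three media will probably produce different amounts of biomass, extracellular polymer and spores, and mild Triton will not clear all of these. That would bias a yield based on pellet weight or turbidity. You are digesting the pellet and measuring selenium, however, so leftover organic material contributes little. Particles stuck to debris or the tube wall still count, because everything is digested in the wash tube, and selenium incorporated into residual protein should be minor beside a visible elemental deposit.

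The cultures may also leave different amounts of unreduced selenite. It is soluble, and if each spin leaves roughly 50 µL out of 1 mL, three washes dilute it about 8,000-fold. The two water washes similarly bring Triton down to around 0.005%, leaving little to affect the digestion or color reaction. Your uninoculated blanks cover precipitation by the media themselves.

Particle size could vary with medium too, and smaller particles are more easily lost with the supernatant. But selenium is over four times as dense as water, and 2% Triton adds little viscosity. Assuming your microcentrifuge reaches about 16,000 × g, Stokes' law puts the pelleting time for 50 nm spheres at under ten minutes, and for 30 nm spheres at about twenty. Triton will not dissolve elemental selenium, and 27°C is well below its cloud point. Any aggregation or change in the particles' coating leaves their selenium content intact.

The wash is therefore unlikely to distort your yields, and a hotter or harsher one would buy purity that this assay doesn't need. Keep your default: resuspend in 2% Triton X-100 (1 mL is convenient), shake for 20 minutes at 27°C, then wash twice in water, pelleting each time at full speed for about 20 minutes.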